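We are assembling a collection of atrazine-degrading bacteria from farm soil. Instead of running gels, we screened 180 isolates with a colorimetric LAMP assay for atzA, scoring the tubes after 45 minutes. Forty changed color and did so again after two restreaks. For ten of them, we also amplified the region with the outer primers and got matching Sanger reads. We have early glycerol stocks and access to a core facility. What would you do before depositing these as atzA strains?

First establish whether atzA is present at roughly one or more copies per genome. Like endpoint PCR, LAMP can turn a trace of template into a full positive. Template a thousand to millions of times below carrier levels can remain detectable after five single-colony passages, and a matching read identifies it without placing it in your isolate.

1. Extract DNA from an early, purified culture of all forty.
2. Run replicate qPCRs for atzA and a single-copy chromosomal gene, using equal DNA inputs and reference primers suited to your taxa. Include a verified carrier, a noncarrier and an extraction blank.
3. Inspect the melting curves. For each assay, plot Cq against log10 template amount from a dilution series and calculate E = 10^(−1/slope).
4. Calculate R = E_target^ΔCq_target / E_reference^ΔCq_reference, where each ΔCq is the carrier's Cq minus the isolate's. If you lack a carrier, use quantified standards to obtain atzA copies per reference copy.
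5. Plot log R and look for clusters. Values near 1 support carriage, although plasmid copy number can shift them. Report values around 0.001 or lower, roughly ten or more cycles late, as trace signals. For intermediate values, test several individual colonies for mixture or gene loss.
6. Repeat the qPCR over about five passages. Stable carriers hold their level, whereas traces fluctuate far below it or disappear.
7. Sequence the genomes of representative and ambiguous isolates. Expect atzA within recognizable flanking DNA, at chromosomal depth or higher. Search the raw reads too, since assemblies can miss plasmids. If you only need a few strains, sequencing can replace qPCR.

The evidence behind these boundaries is narrow and concerns another gene, so let your genomes test them. Low abundance also leaves the source open, since extracellular DNA, rare carrier cells and laboratory contamination could each produce it.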